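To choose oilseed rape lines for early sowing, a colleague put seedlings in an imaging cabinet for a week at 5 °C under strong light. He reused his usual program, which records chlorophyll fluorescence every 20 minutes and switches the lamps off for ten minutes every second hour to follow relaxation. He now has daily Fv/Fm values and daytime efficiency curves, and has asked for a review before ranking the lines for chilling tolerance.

Each point on these curves comes from a saturating flash delivered to the same cold leaves. Such flashes contribute few photons, yet in chilled Arabidopsis, measuring more often than hourly can cause substantial inhibition that resembles cold injury. His ranking could therefore partly reflect tolerance of the measurement. The ten-minute blackouts may add another stress, and discarding time points afterwards cannot undo either exposure.

The evidence is slight, and the limit for oilseed rape may differ, so I recommend a repeat with a built-in check. He should measure once every 60 minutes and cut dark relaxation to two minutes. Matching seedlings of each line should share the cold and light but be flashed only before dawn. He should compare the groups daily for Fv/Fm = (Fm − Fo)/Fm and once, at the end, for ΦPSII = (Fm′ − F′)/Fm′. If the hourly group does worse, the interval must grow.

To learn whether his existing data are usable, he can also test the old program against such controls for the whole week.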